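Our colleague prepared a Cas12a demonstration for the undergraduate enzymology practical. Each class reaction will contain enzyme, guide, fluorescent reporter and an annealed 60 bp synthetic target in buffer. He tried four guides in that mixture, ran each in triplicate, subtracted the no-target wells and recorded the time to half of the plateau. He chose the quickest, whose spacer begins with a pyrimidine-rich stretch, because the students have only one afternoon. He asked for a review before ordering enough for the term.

His choice is sound, and the order can go ahead.

A reviewer might pause over those pyrimidines. When Cas12a has to find its target among abundant unrelated double-stranded DNA, it loses time at decoys, which are sites with both a PAM and a match to the seed, the first eight spacer bases. Guides can suffer very different delays even when their decoys are equally common. Purine-rich, low-GC seeds tend to cope best, and pyrimidine-rich seeds, especially those high in uracil, tend to cope worst. For an assay on unamplified genomic DNA, we would therefore rank the seeds by composition and time the guides with background present.

In this practical, however, the only double-stranded DNA in the tube is the synthetic target. There is no pool of decoys to delay the enzyme, so that concern gives us no reason to overrule a measured speed. He tested the very mixture the students will use, with replicates and the right controls. The shortest half-time is the proper criterion, and no further screen is needed.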